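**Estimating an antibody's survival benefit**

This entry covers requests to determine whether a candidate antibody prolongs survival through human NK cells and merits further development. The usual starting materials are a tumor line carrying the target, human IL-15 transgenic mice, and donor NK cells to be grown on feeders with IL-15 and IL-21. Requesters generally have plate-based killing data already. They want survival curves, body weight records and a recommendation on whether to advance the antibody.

Survival and weight records reflect the tumor, the treatment and the transferred cells themselves. NK cells taken straight from expansion can cause donor-dependent, sometimes severe weight loss within 24–48 hours, especially after irradiation. Early removals can then obscure benefit or resemble antibody toxicity. Step 3 matters most.

1. Expand the cells for about fourteen days, allowing a surplus for losses. Use a first expansion, because thawed, re-expanded cells engraft less well.
2. Irradiate four days before transfer, a workable interval. Start NOG-IL-15 mice at 0.9 Gy, since they tolerate 1.5 Gy poorly. NSG-IL-15 mice tolerate 1.5 Gy but maintain fewer circulating NK cells.
3. **Withdraw cytokines for the final two to four days.** Wash and reseed in RPMI with 10% serum, starting with one million cells per mL for 48 hours. Keep feeds cytokine-free. This lets activation subside, which neither a harvest wash nor T-cell depletion achieves. Host IL-15 sustains the cells afterward, so do not assume this suits mice without human cytokine support.
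4. Stain before and after withdrawal. Falling CD69 indicates quieter cells, while steady viability, CD16, NKp46 and NKG2D suggest they remain equipped to kill.
5. Pilot each donor in irradiated mice. Engraftment and antibody-dependent killing appear preserved, but evidence is limited and the best duration is unknown. Require stable weight, minimal plasma human IFN-γ and human CD45⁺CD56⁺ cells at about three weeks. If activation or weight loss continues, use four days or switch donors.
6. Assign untreated, NK-only, antibody-only and combination groups, because either treatment may work alone. Use Fcγ receptor knockout hosts with human IL-15 to attribute benefit to NK cells, since mouse myeloid cells also engage human antibodies.
7. Wash and inject ten million cells intravenously, once. Weigh beforehand and daily, applying approved humane endpoints, to catch early harm.
8. Base the recommendation on whether the combination outperforms both single treatments. If NK cells alone control the tumor, an antibody effect may be masked.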